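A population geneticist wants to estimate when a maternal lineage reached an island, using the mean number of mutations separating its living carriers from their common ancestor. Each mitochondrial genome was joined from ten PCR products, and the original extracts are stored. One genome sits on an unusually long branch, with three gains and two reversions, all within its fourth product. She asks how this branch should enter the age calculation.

Before dating, re-amplify from the original extract both the entire fourth product and another covering lineage-diagnostic sites.

Without recombination, one person's products share one lineage. Each is prepared separately, however, so clustered conflicts suggest two sources. Call the majority A and the fourth product B.

If the person is A, the commoner case, fresh tests of majority and outlier give A and A. Replace the outlier.

If the person is B, they give B and B. Resequence everything and reconsider lineage membership.

If the mutations are real, both reproduce and fit one lineage. Count them.

The outlier reproduces in both latter cases, so only retesting the majority separates them.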